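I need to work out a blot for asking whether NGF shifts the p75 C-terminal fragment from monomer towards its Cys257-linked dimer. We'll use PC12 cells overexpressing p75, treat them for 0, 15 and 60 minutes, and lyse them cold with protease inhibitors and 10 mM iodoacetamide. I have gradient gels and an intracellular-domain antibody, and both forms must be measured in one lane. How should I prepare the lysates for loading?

Anyone would ask about disulfides forming after lysis, but the iodoacetamide is already there to limit that.

My harder problem is that I must take a sample apart while keeping one linkage whole. The tempting answer is to omit whatever attacks that linkage. Yet a harsh ingredient may also be what frees protein from larger masses, and without it some of the population never reaches a measurable band.

Here the ingredient is reductant and the casualty is monomer. With none, this fragment can smear heavily and show little monomer, probably because it is held in aggregates, and blocking thiols is no guarantee against that. My ratios could run high. If the loss varied between samples, I might credit NGF with the difference. Full reduction, though, would erase the dimer.

As it happens, this particular transmembrane link survives 1% β-mercaptoethanol, which is enough to clear the smear. I'll put that, about 140 mM, in the SDS buffer for every time point, instead of the usual 5%. Equimolar DTT won't do, since even 20 mM can reduce purified dimers. All tubes will receive buffer together and be heated together.

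The dose has only one laboratory's experience behind it, so I'll begin with a spare lysate at 0%, 1% and 5%, with gaps between lanes. At 1% I should see less smear, clear monomer at 25–30 kDa and dimer near 50 kDa. I'll lower the dose if the dimer goes, or raise it slightly if the smear stays.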